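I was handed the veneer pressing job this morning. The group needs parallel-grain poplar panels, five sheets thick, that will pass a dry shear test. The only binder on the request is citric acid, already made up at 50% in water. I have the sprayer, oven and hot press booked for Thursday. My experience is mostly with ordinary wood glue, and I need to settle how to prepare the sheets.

I should treat a single face per bond line and press it against plain wood. My habit of wetting both invites the plies to separate with this binder. The reason is unconfirmed and the evidence qualitative, so I will inspect my sawn edges.

Four sheets get 134 g/m² of solution on top, followed by six hours at 60 °C. Their undersides and the cover sheet stay clean. Marking the treated sides will help me keep them all facing up. At 180 °C, I will run 1.5 MPa for five minutes, 3.0 for ten, then 1.5 and 0.5 for 2.5 minutes apiece.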